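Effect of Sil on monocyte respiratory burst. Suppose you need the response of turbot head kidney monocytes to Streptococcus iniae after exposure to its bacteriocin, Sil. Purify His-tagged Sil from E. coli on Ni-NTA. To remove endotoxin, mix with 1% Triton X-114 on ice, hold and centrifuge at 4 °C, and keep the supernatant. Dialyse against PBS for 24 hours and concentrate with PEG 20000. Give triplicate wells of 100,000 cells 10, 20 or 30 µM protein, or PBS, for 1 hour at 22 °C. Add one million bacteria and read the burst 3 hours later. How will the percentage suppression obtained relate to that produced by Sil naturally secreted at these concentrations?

The comparison depends on what reaches the monocytes along with Sil. Triton X-114 removes endotoxin by phase separation: it mixes with water in the cold, then forms a detergent-rich phase above its cloud point of roughly 22 °C. Here the sample is mixed, held and centrifuged cold, so no such phase forms. The supernatant retains essentially all the detergent and endotoxin.

Dialysis is unlikely to rescue this. The critical micelle concentration is only about 0.01%, so some 99% of the detergent is in micelles too large to cross the membrane readily. Much will remain after 24 hours, and PEG concentration will concentrate it with the protein. Levels around 0.01% already damage cell membranes. As a rough illustration, a 300 µM Sil stock containing 0.5% detergent would deliver 0.017 to 0.05% across the three doses. That is enough to permeabilise or kill monocytes within the four hours, and damaged cells give little burst. Because detergent rises with protein dose and is absent from the PBS control, the artefact could look convincingly dose-dependent.

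Retained endotoxin could also alter the burst, but fish phagocytes are comparatively insensitive to it, and it would more probably stimulate them. Any effect of the His tag is likely to be small beside that of the detergent.

The measured suppression will most likely overstate that of naturally secreted Sil, and could approach 100% even if Sil does nothing, so no correction factor can recover the true value. Warm the mixture to 30–37 °C until cloudy, centrifuge warm, keep the upper aqueous phase and repeat. Then remove residual detergent with adsorbent beads or by rebinding to Ni-NTA and washing extensively, and measure what remains of both contaminants. Repeat the assay against an identically processed empty-vector preparation, checking monocyte viability at the time of reading.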